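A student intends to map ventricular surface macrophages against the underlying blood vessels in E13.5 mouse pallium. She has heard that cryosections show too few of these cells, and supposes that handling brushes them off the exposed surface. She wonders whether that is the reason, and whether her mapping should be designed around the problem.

Is her explanation right?

It is likely, though unconfirmed. The undercounting and displacement themselves are established.

Should she plan around them?

Yes. Missing and shifted cells would distort her macrophage-to-vessel distances, and bare free-floating tissue gives patchy coverage too.

What should she do?

She should fix whole embryos overnight in 4% paraformaldehyde at 4°C, cut 500 µm vibratome slices in 1% agarose, and re-embed each in 1% agarose before immunostaining. This combination keeps numbers and positions close to life, so she should draw her map from those slices.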